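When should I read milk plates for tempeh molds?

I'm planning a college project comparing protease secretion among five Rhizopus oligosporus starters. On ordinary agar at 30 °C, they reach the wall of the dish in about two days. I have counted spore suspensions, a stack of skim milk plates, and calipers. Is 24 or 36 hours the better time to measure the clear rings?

Either could mislead you. A mold that quick can grow over its ring, making strong secretion look weak, while a very early reading may precede much enzyme release. Try growing the colonies first and then developing the rings in the refrigerator, where existing protease can slowly digest outward after growth stalls.

The schedule for koji mold is three days at 30 °C followed by seven at 4 °C. Yours needs a much shorter warm period, and I can't promise the approach transfers, so run a pilot.

Put about 1,000 spores on each of several equally deep, nitrate-free plates. While plenty of bare agar remains, outline the colonies, wrap the plates against drying, and chill them for a week. Take photographs to check that the edges stay put, a known producer clears beyond its colony, and an uninoculated plate stays cloudy. If your molds keep spreading, use a liquid assay instead.

Then run all five in replicate with identical timing. Report colony diameter C, clearing diameter H, and ring width, (H − C)/2. Verify important differences with supernatants at tempeh pH and temperature, since chilling may favor cold-active enzymes.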